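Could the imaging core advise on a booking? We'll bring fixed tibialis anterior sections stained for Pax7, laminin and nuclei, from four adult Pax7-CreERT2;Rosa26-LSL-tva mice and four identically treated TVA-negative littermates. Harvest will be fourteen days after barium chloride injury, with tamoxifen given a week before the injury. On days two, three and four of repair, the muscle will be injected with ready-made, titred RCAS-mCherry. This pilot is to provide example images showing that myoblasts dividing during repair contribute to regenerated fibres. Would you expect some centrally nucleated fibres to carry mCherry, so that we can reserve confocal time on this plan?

The mCherry gene first has to reach a dividing cell that carries TVA. Tamoxifen a week before injury should switch the receptor on permanently in satellite cells and their descendants, and days two to four cover their main burst of proliferation. RCAS does not spread in mouse tissue, so labelling may be patchy and concentrated near the needle tracks. For example images, that is tolerable, and the TVA-negative littermates will reveal autofluorescence or receptor-independent labelling.

Could the label disappear by day fourteen? An integrated provirus survives both division and fusion. Some copies may be silenced, and the protein will be diluted in cytoplasm shared with uninfected nuclei, but three injections give a reasonable chance of some centrally nucleated fibres containing mCherry at harvest.

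What happens to that protein next? It is soluble and has no anchor in the fibre. If the muscle is frozen fresh and fixed only on the slide, mCherry can escape from the cut fibres as they thaw and meet liquid. The description "fixed sections" leaves that possibility open, whereas fixing the intact muscle would hold the protein in place.

Then comes staining. Pax7 detection in fixed muscle commonly relies on heat-mediated antigen retrieval, which can denature mCherry and extinguish its fluorescence. The listed panel has no antibody against the reporter, so it depends entirely on that fluorescence surviving. Successfully labelled fibres could therefore look just like the controls, even with excellent Pax7 and laminin staining.

Does the picture need Pax7 on the same section? Myonuclei no longer express it after fusion, and the genetic targeting already supplies the link to satellite cells. The evidence is red cytoplasm around a central nucleus, inside a laminin outline, which can normally be obtained from lightly fixed cryosections without heating.

I would expect some positive fibres, and would reserve the confocal time with two provisions. Fix the muscles in paraformaldehyde before cryoprotection and freezing, and image mCherry with laminin and nuclei on sections that have had no heat retrieval, moving Pax7 to adjacent sections.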